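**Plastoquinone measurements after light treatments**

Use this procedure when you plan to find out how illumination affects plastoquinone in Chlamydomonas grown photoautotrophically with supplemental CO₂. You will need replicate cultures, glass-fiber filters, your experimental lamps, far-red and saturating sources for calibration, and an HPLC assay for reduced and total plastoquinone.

1. Load two filters per culture, with equal handling time, so that only illumination differs.
2. Saturate one for 30 seconds and give the other your most reducing treatment. Saturation leaves about half of these cells' plastoquinone reduced, even with the inhibitor DBMIB; five minutes of faint white light favoring photosystem II leaves about two-thirds.
3. Compare F = reduced/total. Consistently higher treatment values mean saturation sets no limit.
4. Initially, try listing F first, because it needs no references.
5. Record 100 × (F − F_far-red)/(F_saturated − F_far-red) without capping, which loses information.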